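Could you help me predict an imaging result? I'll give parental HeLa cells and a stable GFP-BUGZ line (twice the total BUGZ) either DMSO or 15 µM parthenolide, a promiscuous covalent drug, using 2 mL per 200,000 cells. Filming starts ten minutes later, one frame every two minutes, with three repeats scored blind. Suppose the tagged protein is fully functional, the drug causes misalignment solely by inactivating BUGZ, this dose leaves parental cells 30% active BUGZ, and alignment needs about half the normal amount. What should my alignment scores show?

You should see rescue in the GFP-BUGZ line. Both lines should align normally in DMSO. With parthenolide, parental cells should often show misaligned chromosomes and delayed anaphase, while GFP-BUGZ cells should score much closer to their DMSO controls.

A covalent drug in excess inactivates about the same fraction of its target in each line. Parental cells keep 30% of normal activity, below your 50% requirement, whereas cells starting with double keep about 60%. That margin is modest, so cells expressing less GFP-BUGZ may still misalign.

Could the extra protein rescue simply by soaking up drug? Each well holds 30 nmol of parthenolide, or roughly 10¹¹ molecules per cell. Even a generous million extra BUGZ molecules per cell, each binding several drug molecules, would consume less than 0.01% of that, and the medium continually resupplies this membrane-permeable compound. Both lines therefore receive effectively the same exposure, and the better alignment reflects the larger amount of active BUGZ remaining.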